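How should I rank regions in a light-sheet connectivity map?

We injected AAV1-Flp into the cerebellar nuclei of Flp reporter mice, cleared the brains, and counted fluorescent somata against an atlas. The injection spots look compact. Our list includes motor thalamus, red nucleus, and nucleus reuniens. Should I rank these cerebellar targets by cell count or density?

Either ranking would call reuniens a cerebellar target when its label may come from the parabrachial nucleus. That nucleus surrounds the superior cerebellar peduncle and can be infected despite a compact spot, probably by fluid following the tract. Flp, like Cre, switches a reporter fully on, so clearing and automated counting cannot reveal the source.

Before ranking, reslice your volumes along the peduncle and inspect the whole ipsilateral parabrachial nucleus, including its external lateral part. Reporter-positive cells there are ambiguous because it also receives cerebellar input. Stain for the recombinase or its tag, if available, and compare with the injection core and ventrolateral thalamus at identical settings. Core-like brightness suggests direct infection. Dense fibers in the ipsilateral central and basomedial amygdala are another warning.

Drop brains with substantial parabrachial infection or strong labeling of its outputs. This takes judgment, since no cutoff is validated. Then give both count and density for established targets, and list reuniens as unresolved until retrograde tracing from it labels the nucleus you injected.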